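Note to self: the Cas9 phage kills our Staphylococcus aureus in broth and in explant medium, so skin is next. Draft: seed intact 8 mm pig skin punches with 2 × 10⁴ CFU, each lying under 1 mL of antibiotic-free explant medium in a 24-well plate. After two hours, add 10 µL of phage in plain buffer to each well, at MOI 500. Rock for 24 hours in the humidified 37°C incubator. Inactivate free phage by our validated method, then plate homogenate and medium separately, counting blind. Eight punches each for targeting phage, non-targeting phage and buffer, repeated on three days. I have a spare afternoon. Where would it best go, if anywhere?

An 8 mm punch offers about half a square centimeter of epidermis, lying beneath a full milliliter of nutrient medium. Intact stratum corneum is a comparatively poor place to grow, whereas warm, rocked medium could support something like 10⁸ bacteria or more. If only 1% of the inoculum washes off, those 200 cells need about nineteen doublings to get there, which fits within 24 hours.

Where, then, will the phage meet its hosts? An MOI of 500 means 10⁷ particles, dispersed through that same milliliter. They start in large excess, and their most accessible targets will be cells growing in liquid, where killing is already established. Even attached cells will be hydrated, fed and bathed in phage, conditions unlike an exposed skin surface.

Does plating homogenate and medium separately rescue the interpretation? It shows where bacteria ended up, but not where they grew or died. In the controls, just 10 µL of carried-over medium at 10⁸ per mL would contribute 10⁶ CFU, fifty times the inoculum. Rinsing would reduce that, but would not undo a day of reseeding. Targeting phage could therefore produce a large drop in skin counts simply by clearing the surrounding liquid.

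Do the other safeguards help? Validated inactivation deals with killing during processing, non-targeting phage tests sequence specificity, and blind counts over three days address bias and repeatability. What, then, can the draft establish? It can show whether guide-dependent killing survives the addition of tissue and lowers the burden on a submerged punch. That is not a foregone conclusion, since skin might bind phage or shelter bacteria. Clear medium above a heavily colonized punch would point to such a problem, and the separate counts would reveal it. Performance on exposed skin is a later question.

Is plain buffer adequate for this step? The 10 µL becomes about 1% of the well as soon as it is added. The punch remains covered in a humidified incubator, so neither the dose nor the bacteria can dry, and the cells spend the whole day in a medium already shown to support killing. The vehicle has nothing to do beyond carrying the phage into the well.

Carried-over liquid can be reduced at harvest by giving every punch the same brief rinse in sterile buffer. With that, run the draft with phage in plain buffer at MOI 500, and report it as a submerged explant result. The spare afternoon is not needed.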